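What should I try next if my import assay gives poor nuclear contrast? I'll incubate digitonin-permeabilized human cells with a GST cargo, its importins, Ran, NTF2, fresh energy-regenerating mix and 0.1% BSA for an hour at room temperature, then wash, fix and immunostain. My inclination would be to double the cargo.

Many would blame exhausted nucleotide, but your regenerating mix covers that. I'd look at the lightly blocked solid material in the reaction, since large surfaces collect proteins through numerous weak attractions. Electron microscopists find that even a support film blocked on ice can hold microtubules once warmed.

Here, cytoplasmic remnants can keep cargo through the washes, making healthy import look feeble. Extra cargo may just brighten them further.

Try 0.01% Triton X-100 in the mix, diluted accurately from an intermediate stock. On limited evidence, it clears this background slightly better than 1% BSA, ten times your dose, and nuclei still import. Verify the envelope after the full hour by applying anti-PARP without further detergent: nuclei should stay dark, while a 0.25% Triton control should stain. Check exclusion of a cargo-sized dextran as well. If nuclei leak, lower the Triton or use 1% BSA.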